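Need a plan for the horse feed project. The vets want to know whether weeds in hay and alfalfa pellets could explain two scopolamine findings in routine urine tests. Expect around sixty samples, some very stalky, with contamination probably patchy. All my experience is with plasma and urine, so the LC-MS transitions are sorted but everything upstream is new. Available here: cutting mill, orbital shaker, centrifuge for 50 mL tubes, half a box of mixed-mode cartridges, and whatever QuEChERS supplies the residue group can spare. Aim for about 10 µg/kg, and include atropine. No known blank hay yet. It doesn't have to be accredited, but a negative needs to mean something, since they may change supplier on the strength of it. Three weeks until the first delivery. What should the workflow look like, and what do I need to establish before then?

I'd use acidic methanol extraction with cation exchange cleanup, and put most effort into sampling, since a few Datura seeds can contaminate one bale. Request twenty cores or pellet increments per lot, totalling 1 kg, especially from feed those horses ate. Inspect opened bales for weeds. Mill each whole sample, then regrind 200 g to 1 mm or finer, cleaning between samples.

Add deuterated scopolamine and atropine to 10 g, shake for 45 minutes in a bottle with 100 mL methanol/water/formic acid (60:40:0.4), and centrifuge a portion. Load 5 mL onto a conditioned cartridge, wash with dilute acid and methanol, and elute with 5% ammonia solution in methanol. Evaporate promptly and reconstitute in 0.5 mL mobile phase.

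This week, check that your cartridges are strong cation exchangers, and order labelled standards and enough cartridges for 180 extractions. Alkaline QuEChERS is your fallback, since the usual version with water and citrate salts may leave the charged alkaloids in the aqueous layer. In week two, screen several weed-free hays for a working blank. In week three, spike five replicates each of hay and pellets at 10 and 50 µg/kg, aiming for 70 to 120% corrected recovery, RSD below 20% and passing ion ratios.

Run duplicate portions, and accept negatives only with adequate internal standard signal. Tell the vets that a negative covers only the sampled lot and cannot exclude an isolated weed patch.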